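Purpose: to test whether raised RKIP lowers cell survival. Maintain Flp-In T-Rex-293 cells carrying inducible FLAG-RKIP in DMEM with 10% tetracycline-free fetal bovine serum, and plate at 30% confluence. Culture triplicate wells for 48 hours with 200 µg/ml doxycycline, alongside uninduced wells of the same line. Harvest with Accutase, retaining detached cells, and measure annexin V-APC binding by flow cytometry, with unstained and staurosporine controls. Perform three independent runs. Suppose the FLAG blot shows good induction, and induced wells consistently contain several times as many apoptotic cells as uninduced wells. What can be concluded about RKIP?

Your induced wells differ from the uninduced ones in two ways, since they contain both extra RKIP and doxycycline. Whether the drug matters depends on its dose. T-Rex cells are normally fully induced by roughly 0.01–1 µg/ml, where doxycycline would be an unlikely cause of substantial death. Your 200 µg/ml is about 0.4 mM, at least 200 times that range.

Doxycycline inhibits mitochondrial translation at low micrograms per millilitre, and commonly impairs growth and survival at tens of micrograms per millilitre. Two days at 200 µg/ml could therefore readily account for the entire severalfold rise in annexin binding. The FLAG blot confirms that RKIP was made, and staurosporine confirms that the assay detects death, but neither identifies the cause. Drug toxicity would also repeat consistently across all three runs. Doxycycline fluorescence is a much smaller concern, because it contributes little in the red-excited APC channel, so the death itself is probably real.

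You cannot conclude from this result that raised RKIP lowers survival. Doxycycline toxicity is the likeliest explanation, and any RKIP contribution is hidden within it. First check whether the protocol should read 200 ng/ml, which would be an ordinary dose. If 200 µg/ml is what was intended, titrate over roughly 1–1,000 ng/ml and use the lowest concentration that gives good FLAG induction. Treat parental or empty-vector Flp-In T-Rex cells identically, with and without the drug. I would expect those cells to die at 200 µg/ml too. If apoptosis rises only in the RKIP line at the low dose, you will have evidence that raised RKIP reduces survival in these cells.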